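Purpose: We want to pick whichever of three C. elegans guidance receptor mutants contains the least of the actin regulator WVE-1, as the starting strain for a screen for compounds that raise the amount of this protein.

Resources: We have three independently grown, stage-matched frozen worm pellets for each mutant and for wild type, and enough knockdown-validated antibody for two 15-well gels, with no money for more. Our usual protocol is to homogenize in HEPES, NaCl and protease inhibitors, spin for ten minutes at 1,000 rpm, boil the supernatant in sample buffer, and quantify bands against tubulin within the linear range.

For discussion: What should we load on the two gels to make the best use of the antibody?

Four genotypes with three pellets each make twelve samples, so one gel holds the whole comparison with three wells spare. The antibody is validated, the worms are stage matched and we quantify in the linear range, so a wrong band, an age difference or saturation is unlikely to mislead us. Running the usual supernatants twice looks like the natural use of the second gel.

But we want the strain containing the least WVE-1, and our protocol measures only what stays in the supernatant. Those rank the same if we discard a similar share from every strain, and nothing we have shows that we do. Guidance receptors help recruit the WAVE complex to membranes and cortical actin, so losing one could change where WVE-1 sits without changing its amount. A spin at 1,000 rpm is gentle and should leave small membrane fragments suspended, which limits the danger. Still, our buffer has no detergent, and large pieces of tissue, cuticle with attached cells and unbroken embryos can settle, taking WVE-1 with them. Tubulin would not correct for this, since it need not divide between the fractions in the same way.

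We cannot say that this loss differs among the mutants, and it may well be small. If it does differ, though, a duplicate gel would faithfully repeat the error, and we could build a screen around a strain with a normal amount of poorly extracted protein. Blotting supernatants on one gel and debris on the other would reveal that, but we would then have to reconstruct each total across two membranes. Skipping the separation answers our question more directly and costs no antibody.

So we should load whole worm lysate on both gels. We would homogenize each frozen pellet, add SDS sample buffer to the entire homogenate before any spin, and boil and shear it until the tissue has dissolved. Each gel gets all twelve samples, a ladder, and two dilutions of pooled lysate to confirm that the new preparation is still in the linear range. We then express WVE-1 over tubulin relative to wild type on each gel, average the two readings for each pellet, and choose the mutant that is lowest across its three independent pellets.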